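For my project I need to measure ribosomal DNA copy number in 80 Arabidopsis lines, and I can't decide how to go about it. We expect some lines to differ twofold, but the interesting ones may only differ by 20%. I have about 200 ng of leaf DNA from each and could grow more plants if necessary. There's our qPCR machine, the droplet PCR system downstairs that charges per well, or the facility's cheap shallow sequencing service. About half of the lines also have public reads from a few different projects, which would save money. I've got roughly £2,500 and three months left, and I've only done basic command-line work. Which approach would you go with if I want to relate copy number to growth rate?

I'd shallow sequence all 80 lines together. The rDNA is so abundant that 1 to 2x coverage is plenty, whereas a 20% difference is only about a quarter of a qPCR cycle. Skip the public reads, because differences between projects can exceed that 20%.

1. Get a quote and turnaround for 96 libraries, aiming for under £2,000 and six weeks. Use the 16 spare places for independent plants from eight lines, two each, to measure repeatability.
2. Ask for one randomised plate, PCR-free if they can work with 100 ng, or otherwise with minimal cycles, since amplification biases rDNA depth.
3. Map to a reference with its rDNA masked and one 45S unit added. Divide mean depth across 18S and 25S by mean depth over single-copy regions. BWA and samtools are enough, and you can practise on public reads while waiting.
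4. Start measuring growth now, with around ten plants per line in randomised positions, and account for relatedness in the analysis.

If sequencing is too slow or expensive, use droplet PCR. Digest the DNA to separate the repeats, and budget for separate dilutions for the rDNA and the single-copy reference. I'd only choose qPCR if you can settle for the twofold differences.

With 80 lines you can reliably detect a correlation of about 0.3 or more, so keep them all if you can.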